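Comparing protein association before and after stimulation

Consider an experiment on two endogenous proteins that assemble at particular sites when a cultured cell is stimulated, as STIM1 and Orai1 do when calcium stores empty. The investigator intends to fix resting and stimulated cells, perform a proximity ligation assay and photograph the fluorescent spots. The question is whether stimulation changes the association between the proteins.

Each signal forms when two nearby antibody probes allow a DNA circle to be ligated, amplified and labelled. Signals closer than the microscope can resolve register as a single spot, so a steady count need not mean steady association.

For STIM1 and Orai1, store depletion can increase spot size with no detectable increase in number. Merging is one possible explanation, and the limited evidence leaves room for a small rise in count. Findings also vary between laboratories for unknown reasons, and counts sometimes climb substantially.

The readout must therefore be tested in each system. Prepare resting, stimulated and single-antibody controls together, ideally in three independent experiments, with equal amplification times and unsaturated images. For each cell, obtain spot number, intensity and mean spot area, which is total spot area divided by number. Area indexes proximity only in relative terms.

If nothing responds, examine the stimulus, antibodies and saturation. Otherwise, report all three measures, and enter the main experiment with the one that most reproducibly distinguished stimulation from rest as the primary readout.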